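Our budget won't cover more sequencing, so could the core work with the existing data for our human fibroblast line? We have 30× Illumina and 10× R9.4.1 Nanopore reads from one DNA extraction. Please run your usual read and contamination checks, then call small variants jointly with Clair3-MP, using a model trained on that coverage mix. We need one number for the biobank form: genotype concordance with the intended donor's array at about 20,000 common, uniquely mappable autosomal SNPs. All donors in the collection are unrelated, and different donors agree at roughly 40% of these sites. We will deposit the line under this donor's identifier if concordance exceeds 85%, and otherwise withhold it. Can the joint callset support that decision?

The decision requires separating a true match, expected near 100%, from an unrelated donor at about 40%. The issue is whether anything between the culture and the final count could move a sample across 85%.

The first concern is the DNA itself. Both read sets share one extraction, so a swap would affect both, but the independent donor array would expose it. A mixed culture, or reads from different people in the two files, is what the requested read and contamination checks address. Culture-acquired mutations would touch very few common SNPs, and even loss of heterozygosity across a large chromosome would alter only a few percent of the genotypes.

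The reads are the next concern. R9.4.1 data are error-prone, especially for homopolymer indels, and 10× coverage can miss one allele of a heterozygote. However, the comparison uses uniquely mappable SNPs, where 30× Illumina is already ample, and the model was trained on this coverage mix. Adding Nanopore reads may bring little benefit, but it would have to corrupt about 3,000 of 20,000 genotypes to fail a true match. Passing a wrong donor would require about 9,000 errors that happened to agree with the intended array. Neither is credible, and the collection contains no relatives to narrow the gap.

Last comes the conversion of calls to a percentage. Homozygous reference sites are absent from a variant-only file, and array alleles must match the genome build and strand. These are ordinary parts of a concordance calculation, need no new data, and are unaffected by calling jointly. Sampling error over this many sites is under one percentage point.

I find no reason for more sequencing or a different pipeline. The joint callset can support the decision, so proceed with the 85% rule as proposed.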